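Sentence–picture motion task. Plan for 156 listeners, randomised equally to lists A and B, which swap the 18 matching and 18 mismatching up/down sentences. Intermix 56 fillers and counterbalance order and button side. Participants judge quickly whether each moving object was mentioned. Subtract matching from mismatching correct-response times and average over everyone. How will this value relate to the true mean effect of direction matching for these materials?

Each listener hears different sentences in the two conditions, so unequal set difficulty could distort the difference within a list. However, the lists swap those sets. If one set takes 20 ms longer regardless of matching, it adds 20 ms to the difference in one list and subtracts 20 ms in the other. With 78 listeners per list, these contributions cancel, and every sentence serves equally in both conditions. Randomisation and counterbalancing cover listener differences, order and button side. The overall average is therefore an unbiased estimate of the true mean matching effect on correct-response times for these materials, differing only by sampling error, with positive values indicating faster matching responses.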